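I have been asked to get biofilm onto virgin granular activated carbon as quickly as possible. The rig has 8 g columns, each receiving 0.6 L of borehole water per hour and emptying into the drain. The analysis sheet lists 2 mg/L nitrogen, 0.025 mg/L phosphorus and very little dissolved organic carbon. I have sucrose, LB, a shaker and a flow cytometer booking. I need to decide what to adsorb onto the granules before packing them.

Most people would screen both in flasks and take the winner, probably LB. But a flask runs out of minerals that my columns will keep receiving. I need concentration × flow × time ÷ dry mass, which over eight days gives 29 mg nitrogen and 0.36 mg phosphorus per gram. Loading 24 mg sucrose per gram demands at most roughly 1.2 and 0.26 mg. I'll therefore use sucrose, which stays adsorbed and could yield several times more biofilm, and sample the temporary peak near day eight. Since waters differ, I'll run one LB column alongside.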